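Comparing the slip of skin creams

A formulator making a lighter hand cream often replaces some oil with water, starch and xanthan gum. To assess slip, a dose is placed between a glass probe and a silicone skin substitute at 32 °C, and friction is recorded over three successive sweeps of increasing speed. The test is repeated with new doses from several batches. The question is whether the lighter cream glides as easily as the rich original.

Rubbing can change an emulsion while it is being measured. The first sweep describes cream close to its condition in the jar, and subsequent sweeps describe cream that has been progressively rubbed. If the thickened formula loses friction faster, the two products converge. Rejecting the first sweep as instrument settling then hides their initial difference, and a grand average understates it.

Replication therefore comes from new doses, each given identical loads, temperatures and rests. For sweep k at speed v, the mean over N doses is μ_k(v) = Σ_j μ_jk(v)/N, where j identifies the dose. Plot these means and their standard deviations against log speed, comparing creams separately for every sweep, including the first. Express each dose's change as (μ₁ − μ₃)/μ₁ at the low-speed friction peak.

This reasoning comes from food emulsions and needs checking for any given cosmetic. Clean the surfaces and apply another dose. Renewed high friction rules out permanent wear as the cause, whereas a decline found only on unused silicone suggests conditioning. Sweeps may be pooled when they agree within replicate scatter for every cream.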